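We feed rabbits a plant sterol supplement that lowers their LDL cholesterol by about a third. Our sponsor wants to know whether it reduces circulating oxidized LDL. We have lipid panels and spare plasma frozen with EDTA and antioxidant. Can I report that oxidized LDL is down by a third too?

Best answer: You need to measure it first. Relative to controls, total oxidized LDL is roughly LDL concentration times oxidation per unit. If the remaining two-thirds is 1.5 times as oxidized, the total has not moved. LDL lowering can be offset this way in mice, though evidence is sparse and rabbits may differ.

Run an oxidized LDL immunoassay on equal plasma volumes, with native and oxidized standards. Claim a reduction only if the amount per mL falls beyond assay and control variation. Otherwise, achieving one may require limiting oxidation itself.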